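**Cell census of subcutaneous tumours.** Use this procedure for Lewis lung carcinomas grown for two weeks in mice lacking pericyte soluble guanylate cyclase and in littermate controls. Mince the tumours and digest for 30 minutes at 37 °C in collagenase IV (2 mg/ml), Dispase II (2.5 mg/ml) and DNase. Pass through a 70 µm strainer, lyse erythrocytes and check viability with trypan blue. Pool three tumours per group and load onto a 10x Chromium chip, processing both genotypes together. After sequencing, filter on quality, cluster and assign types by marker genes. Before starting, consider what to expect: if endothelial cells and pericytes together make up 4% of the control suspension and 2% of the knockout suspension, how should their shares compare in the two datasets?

I picture a pericyte wrapped around a capillary. Its hardest half hour is the digestion, when it must come free of the basement membrane or be left on the strainer. That could distort the census relative to the tumour, but the 4% and 2% describe cells already in suspension, so those losses are behind it.

Could the chip then selectively miss it? Once detached, it rounds up, as does its endothelial neighbour, and both fit easily through the channels. Encapsulation is largely indifferent to identity at these sizes. Even a shared loss would preserve the comparison: recovering only half would give about 2% and 1%. To erase the difference, knockout vascular cells would need twice the relative recovery of controls, and I see no reason for that with both processed together.

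I also wonder whether the cell remains recognisable after erythrocyte lysis and the wait for loading. It will have switched on stress genes, and some damaged cells will fail quality filtering. However, identity transcripts such as Pecam1, Cdh5, Pdgfrb and Rgs5 should persist over this interval. I would leave the deleted cyclase out of the marker panel, but otherwise expect similar recognition in both groups.

I therefore expect the combined share in the knockout dataset to be about half that in the control, near 2% against 4%, with both possibly shifted somewhat by filtering. For an illustrative 5,000 cells per group, that is roughly 100 against 200 cells, which should be readily visible.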